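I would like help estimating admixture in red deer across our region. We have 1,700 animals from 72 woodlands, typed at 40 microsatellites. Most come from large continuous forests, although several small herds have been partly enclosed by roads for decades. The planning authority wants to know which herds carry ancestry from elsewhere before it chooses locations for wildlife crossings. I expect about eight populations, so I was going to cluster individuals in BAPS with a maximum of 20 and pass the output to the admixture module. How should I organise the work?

The most important change is to try maxima in the hundreds before estimating admixture. In BAPS, the maximum K also governs how finely the animals are divided when the search begins. At 20, a small, slightly distinct herd can start inside a large cluster and never emerge, in run after run. It would then be missing as an ancestral source and could look well connected to its neighbours.

1. Cluster groups first, treating each woodland as a group. Ten runs at K = 30 are a reasonable start. Arranging 72 units is a much easier search than arranging 1,700.
2. Save the best partition and its log marginal likelihood (logML). This is also a valid partition of individual deer, and logML is calculated analytically, so it gives a direct benchmark provided the animals, loci and likelihood model stay identical. With a uniform prior, the odds of partition A over B are exp(logML_A − logML_B).
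3. Cluster individuals with replicates. A best score below the benchmark means that the search has missed the optimum, however well the runs agree.
4. Raise K through 100, 300, 500 and 800, continuing until the score equals or exceeds the benchmark and no longer improves. Do not stop at a plateau beneath it. These values rest on limited experience with BAPS 5, so follow your own scores.
5. If your version permits, also start an individual search from the woodland partition. This may succeed with a much lower maximum.
6. Keep the highest-scoring partition, check whether the two routes group the same deer, and then estimate admixture. Report every maximum tried and the scores at both levels.

If woodlands hold heavily mixed herds, the benchmark will be weak, and you should rely on raising K. Passing it does not prove a global optimum. Also check that small clusters are not simply families before advising the planners.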